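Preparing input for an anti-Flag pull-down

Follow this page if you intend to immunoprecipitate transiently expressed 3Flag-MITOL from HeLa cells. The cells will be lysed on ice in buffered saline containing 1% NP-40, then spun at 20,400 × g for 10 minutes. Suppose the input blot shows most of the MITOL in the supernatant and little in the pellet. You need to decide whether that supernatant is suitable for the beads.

1. Read the band as normal solubilization. Supernatant MITOL is ambiguous after detergent-free needle lysis of transfected HeLa cells, where a good part fails to pellet despite looking mitochondrial under the microscope. This buffer contains 1% NP-40, which dissolves the membranes holding the protein, so the supernatant is where it belongs. You are making no claim about its location in living cells, and no imaging or ultracentrifugation is needed.
2. Transfer the cleared lysate to a chilled tube without disturbing the pellet, because carried-over debris raises background on the beads.
3. Reserve a small, measured aliquot as input, so that you can judge recovery in the eluate later.
4. Equilibrate the anti-Flag beads in lysis buffer, and keep detergent in the washes. A protein with four transmembrane segments needs it to stay in solution.
5. Prepare lysate from cells without the Flag construct in the same way, to reveal nonspecific binding.
6. Add each supernatant to its beads, rotate at 4 °C with protease inhibitors to limit degradation, and carry on with the standard immunoprecipitation.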